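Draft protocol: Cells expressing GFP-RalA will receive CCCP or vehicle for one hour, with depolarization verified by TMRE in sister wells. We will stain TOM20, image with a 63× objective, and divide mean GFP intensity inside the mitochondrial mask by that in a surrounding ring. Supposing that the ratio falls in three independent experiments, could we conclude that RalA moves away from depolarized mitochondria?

Comments: Most readers would first ask whether the CCCP worked, but your TMRE wells cover that.

My concern is that the score credits arrival only if the protein also lands on its target's own pixels. Whenever a measurement demands something beyond the event itself, real events that lack the extra feature go uncounted. Kidney cells in perfused chips, for instance, can die without raising the injury marker KIM-1, possibly because some compounds hinder its shedding.

Here recruitment is the event, and entering the mask is the added demand. After CCCP, Ral tends to gather in puncta beside mitochondria, so the mask misses much of it. Worse, those puncta can fall in your ring and enlarge the denominator. A falling ratio could therefore mean that RalA is arriving, and would not establish departure. Please amend the protocol as follows.

1. Draw intensity profiles across mitochondria under each treatment. Keep an overlap score only if the channels' peaks coincide.
2. If they are offset, drop the ring, filter and threshold both channels, and score all conditions with a sliding-window proximity index, which credits signals that share a neighbourhood.
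3. Choose the window on pilot controls, trying powers of two from 4 pixels upward, and fix it before analysing fresh data.
4. Compare puncta-to-mitochondria distances with those of puncta randomly repositioned in the same region, since perinuclear crowding alone could raise proximity.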